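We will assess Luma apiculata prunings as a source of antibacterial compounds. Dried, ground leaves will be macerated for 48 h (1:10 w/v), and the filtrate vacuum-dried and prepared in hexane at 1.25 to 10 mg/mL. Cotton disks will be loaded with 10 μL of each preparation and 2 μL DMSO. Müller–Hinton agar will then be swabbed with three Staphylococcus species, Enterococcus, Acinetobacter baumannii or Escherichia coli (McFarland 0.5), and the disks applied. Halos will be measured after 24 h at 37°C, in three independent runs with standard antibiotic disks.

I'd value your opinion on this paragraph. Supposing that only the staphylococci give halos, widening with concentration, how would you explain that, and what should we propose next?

In disk diffusion, a halo forms where a substance moves into the agar at an inhibitory concentration. Hexane might seem a possible cause, but it boils at about 69°C, and 10 μL evaporates from cotton within minutes, while the plates are being swabbed. It is also barely soluble in water. What remains is 12.5 to 100 μg of extract and 2 μL of DMSO, too little DMSO to produce a meaningful zone. Moreover, the solvent volumes are constant, so they would not explain halos that widen with dose.

I would therefore attribute the result to leaf constituents, probably fairly lipophilic ones, that inhibit staphylococci. The outer membranes and efflux pumps of E. coli and A. baumannii commonly exclude such compounds, and enterococci are intrinsically tolerant of many agents, which would account for their lack of halos at these doses.

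Next, propose broth microdilution to obtain minimum inhibitory and bactericidal concentrations, including methicillin-resistant S. aureus. Follow this with activity-guided fractionation, identification by GC-MS or LC-MS, and mammalian cytotoxicity testing of the active fractions.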